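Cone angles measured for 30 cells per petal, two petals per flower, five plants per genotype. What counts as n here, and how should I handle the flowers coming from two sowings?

Your n is five plants per genotype, since cells, petals and flowers are subsamples.

1. Average cells within each petal, then petals within each flower, then flowers within each plant.
2. If both genotypes were in both sowings, fit genotype plus sowing to the plant means. Treat sowing as a fixed block, since two levels are too few for a random effect.
3. Plot the plant means, marked by sowing, check that the difference runs the same way in both, and report it with a confidence interval.

If each genotype came from a different sowing, no analysis can separate the two effects, so regrow them together. Next time, favour more plants over more cells: eight to ten plants with 10 to 15 cells per petal usually gives better power.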